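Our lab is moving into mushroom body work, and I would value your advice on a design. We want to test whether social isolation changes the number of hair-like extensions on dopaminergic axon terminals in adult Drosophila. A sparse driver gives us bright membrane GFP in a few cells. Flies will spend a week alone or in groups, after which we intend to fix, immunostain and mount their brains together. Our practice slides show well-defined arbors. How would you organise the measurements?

First establish whether your extensions survive the preparation. In adult s-LNv clock neurons, boutons carry numerous fine filopodia that are lost with fixation although the larger architecture is preserved. That does not prove your neurons behave alike, but it means that good-looking slides are no assurance. I would make fresh, unfixed brains the primary measurement.

1. Give both housing groups an identical reporter, copy number and temperature, because membrane labels and temperature can potentially alter how terminals remodel.
2. Prepare brains individually in physiological saline, with no fixative, detergent or mountant. Avoid pulling on tissue near the terminals.
3. Anchor each brain in saline on poly-lysine-coated glass, with the labelled region facing the lens. Raise any coverslip on spacers.
4. Capture the GFP's own fluorescence immediately in rapid stacks, using gentle illumination and a high-aperture water-immersion lens. Log the time since dissection, provisionally allowing about 15 minutes.
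5. Refine that allowance on practice brains by imaging repeatedly until swelling, beading or a lasting shift in counts appears.
6. In each housing group, image some terminals live, fix them, and find the same terminals again. Divide the fixed count by the live count. Unequal retention could create or conceal an isolation effect, and antibody amplification cannot replace lost extensions.
7. For the main experiment, take isolated and grouped flies in turn during the same short period of the day, over as many days as needed. Switch to fixed counts only if retention is close to one in both groups.
8. Have someone unaware of housing tally branches, boutons and filopodia separately. Express filopodia per bouton and per terminal, and use the number of brains as your sample size. Check that neither brightness nor delay predicts the counts.

Batch staining remains useful for overall arbor size. Verify any major shape change with a cytosolic marker, accepting that it may miss the thinnest processes, and report that your live counts come from explants, which may differ from intact animals.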